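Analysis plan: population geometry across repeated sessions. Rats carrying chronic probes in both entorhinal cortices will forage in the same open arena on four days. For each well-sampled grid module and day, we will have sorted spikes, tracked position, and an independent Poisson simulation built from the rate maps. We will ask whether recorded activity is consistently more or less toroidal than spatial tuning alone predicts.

The primary analysis will cross every dataset with two rules for selecting time points. Recorded grid cells show their torus in the most active vectors and largely lose it in random samples, whereas plain Poisson cells behave oppositely. A single rule could thus reproduce the same misleading ranking on all four days.

1. We will add an oscillating control, multiplying all simulated rates by one shared, rectified sum of cosines with mean one. Frequencies will come from that session's spike spectra. This control should respond to selection like the recording.

2. From each dataset's movement periods, we will take the 15,000 vectors with the highest mean activity and, separately, 15,000 at random.

3. Every subset will undergo projection onto six principal components, density-based reduction to 1,200 points, and persistent homology through H2.

4. Each barcode B will supply its own reference R. We will keep the two longest H1 bars and the longest H2 bar, shrink the others to their dimension's minimum length, and lengthen the second H1 bar to match the first.

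5. We will compute Γ = 1 − d(B/u(B), R/u(R)) separately for H1 and H2, where d is bottleneck distance and u is the largest difference in births or deaths between any two bars. Both scores must exceed thresholds calibrated on our shuffles.

6. We will check that the long bars coexist. The longest H1 bar's death minus the longest H2 bar's birth should be clearly positive.

7. We will repeat over 20 simulations and random draws, reporting all six conditions per module and day.

Any reversal will be reported as a finding, and failure under the unfavorable rule alone will never count as absence of a torus. Existing evidence is narrow, so we will estimate the effect's size from our own sessions.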